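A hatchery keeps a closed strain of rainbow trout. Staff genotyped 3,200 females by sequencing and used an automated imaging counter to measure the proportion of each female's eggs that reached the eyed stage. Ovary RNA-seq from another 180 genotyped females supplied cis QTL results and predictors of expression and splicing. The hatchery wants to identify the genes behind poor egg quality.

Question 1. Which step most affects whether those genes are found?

Answer 1. Give recessive association statistics to both S-PrediXcan and colocalization wherever they produce stronger peaks than additive ones. In a closed strain, poor egg quality may appear only in homozygous mothers. Additive coding keeps about 2q/(1+q) of the chi-square signal for a fully recessive allele of frequency q, so expect to lose half when q is one third. Dosage predictors still apply, because the haplotype responsible can alter RNA with every copy.

Question 2. How is the analysis carried out?

Answer 2. Fit three mixed models with a genomic relationship matrix, coding reference homozygotes, heterozygotes and alternate homozygotes as 0/1/2, 1/0/0 and 0/0/1. Minor allele and tested homozygote frequencies should exceed about 0.5%. At each variant, retain the recessive coding with the lower P value, changing the sign for 1/0/0 so that effects describe the alternate allele. Compare this scan with the additive one, and carry forward the better-fitting statistics for each locus without thresholding.

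Run S-PrediXcan for expression and splicing. It calculates Z = Σ w·z·σ(variant)/σ(prediction), with w the dosage weight, z the association z-score and σ a standard deviation. Use this summary form, since regressing egg survival on predicted expression would remain additive. Set separate Bonferroni thresholds for genes and intron clusters. Then apply coloc.abf around peaks with P < 5×10⁻⁸, in windows matched to the strain's linkage disequilibrium, and keep significant genes with PP.H4 above 0.8.

Question 3. How should the candidates be checked?

Answer 3. Condition on the best colocalized variant, which should erase the peak, and plot egg survival and the RNA phenotype by genotype to verify inheritance and direction. Gene P values are approximate, because selecting a coding exaggerates significance and dosage correlations only approximate those among recessive tests. Supporting evidence is thin, so look for inflation away from peaks. Linked genes may remain inseparable, and no gain is expected where homozygotes are scarce.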